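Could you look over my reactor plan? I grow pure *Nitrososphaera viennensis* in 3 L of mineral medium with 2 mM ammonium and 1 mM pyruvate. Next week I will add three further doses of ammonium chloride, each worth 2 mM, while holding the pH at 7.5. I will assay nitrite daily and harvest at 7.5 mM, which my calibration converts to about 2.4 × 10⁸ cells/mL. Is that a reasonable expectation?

It is reasonable only if you feed pyruvate as well. Your ammonium totals 8 mM, so supply at least half that, 4 mM, by adding 1 mM pyruvate with each dose. These cells fix CO2, but pyruvate is spent removing the peroxide they generate while oxidizing ammonia. With just the starting amount, they may stop multiplying and still carry nitrite to your target, leaving a much smaller pellet than predicted. The exact minimum is unknown, so count cells after each feed and before harvesting, and take your final density from that last count.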